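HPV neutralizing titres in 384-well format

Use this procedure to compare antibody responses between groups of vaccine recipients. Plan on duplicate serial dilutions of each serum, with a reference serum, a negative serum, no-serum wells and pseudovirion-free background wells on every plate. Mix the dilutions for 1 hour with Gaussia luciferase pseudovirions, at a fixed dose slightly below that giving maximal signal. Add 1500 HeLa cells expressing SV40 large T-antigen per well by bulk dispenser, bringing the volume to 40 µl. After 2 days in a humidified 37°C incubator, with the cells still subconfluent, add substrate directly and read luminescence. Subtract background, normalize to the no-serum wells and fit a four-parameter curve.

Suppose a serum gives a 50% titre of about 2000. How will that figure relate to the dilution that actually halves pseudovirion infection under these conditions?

The fitted titre marks the midpoint of the light output, so the question is whether anything separates light from infection.

The pseudovirion stock can carry Gaussia luciferase made in the producer cells. Without a wash, this enzyme remains, and pseudovirion-free wells cannot subtract it. However, it adds a constant floor, which a four-parameter fit with a free lower plateau accommodates. It would have to rival two days of T-antigen-amplified expression to obscure the curve, and fully neutralized reference wells would reveal that.

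Serum can also promote substrate oxidation or affect cell growth. At 1:2000, though, it contributes only 0.05% of the volume, far less than the serum in ordinary culture medium. The negative serum checks for such effects, and subconfluent cells in humidified plates leave little reason to expect distortion from crowding or drying.

The pseudovirion dose deserves more attention. Near maximal signal, many cells may receive several particles, so halving infection can require neutralizing more than half the inoculum. A lower dose could therefore give a higher titre, by roughly twofold if saturation is substantial. That makes the titre specific to this dose, but secreted luciferase should still broadly follow the infection achieved in the wells.

A titre of about 2000 should therefore approximate the dilution that halves infection under these conditions, within ordinary assay precision and with dilution stated consistently, preferably in the final 40 µl. It is suitable for comparing vaccine groups at the fixed dose, without implying that exactly half the particles were neutralized.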